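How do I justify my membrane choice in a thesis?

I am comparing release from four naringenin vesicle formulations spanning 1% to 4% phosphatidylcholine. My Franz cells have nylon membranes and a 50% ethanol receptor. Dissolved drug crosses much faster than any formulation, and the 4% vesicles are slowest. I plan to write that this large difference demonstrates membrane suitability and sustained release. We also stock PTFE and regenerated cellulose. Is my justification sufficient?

No, because an interfering membrane could give you exactly that picture. Vesicles may associate with it and delay drug transfer, widening the difference you are citing. The effect can grow with lipid content until a fast formulation looks slowest. A solution has no vesicles, so its rate cannot reveal this. On a suitable membrane, solution might be only about twice as fast as the formulations.

Your justification should come from the following comparison.

1. Cross all four formulations with all three membranes at matched pore size, with around six replicates. Whatever else happens, keep the 4% vesicles in. Include naringenin dissolved at the same strength in the formulations' solvent.

2. Soak the membranes in receptor medium beforehand. Try an hour for hydrophobic PTFE, which can work with your ethanol content.

3. Sample with replacement over roughly eight hours. Compute Q = (CV + vS)/A from the present concentration C, receptor volume V, aliquot volume v, summed preceding concentrations S and orifice area A.

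4. Regress the linear stretch of Q on the square root of time. For a line Q = k√t + b, the rate is k and the lag is (−b/k)².

5. Snip every used membrane into ethanol, sonicate for 15 minutes and express the recovered naringenin as a percentage of dose. Include the solution cells, since similar rates can conceal different retention.

6. Tabulate each donor's rate ratios between membranes with confidence intervals. Reordered formulations, or ratios varying with composition beyond replicate noise, implicate at least one membrane.

7. Eliminate any membrane on which slower release accompanies longer lag and greater retention. Favor short lags and little retention throughout the series.

Evidence for any particular material is limited, so let your own table decide. Test the receptor for phospholipid as well, because escaping or disrupted vesicles could exaggerate release. Restrict your conclusion to this drug and medium, and make no skin permeation claim from it.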